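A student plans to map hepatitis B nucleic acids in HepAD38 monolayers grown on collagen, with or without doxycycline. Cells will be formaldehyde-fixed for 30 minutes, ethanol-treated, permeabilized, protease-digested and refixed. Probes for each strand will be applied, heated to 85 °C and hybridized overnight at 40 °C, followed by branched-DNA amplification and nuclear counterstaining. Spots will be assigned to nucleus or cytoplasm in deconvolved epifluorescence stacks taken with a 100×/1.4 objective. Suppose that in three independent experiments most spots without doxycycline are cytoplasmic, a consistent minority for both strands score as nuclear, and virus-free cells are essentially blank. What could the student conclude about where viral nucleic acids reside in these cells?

The nuclear assignments depend on depth resolution, because cytoplasm lies above and below each nucleus. A 1.4 NA objective with deconvolution resolves roughly 0.5–0.7 µm axially, whereas these nuclei are several micrometres thick. Spots touching the boundary may be ambiguous, but optical sections separate the nuclear interior from overlying cytoplasm. Misassignment would have to be much larger than that blur to explain away a reproducible nuclear population scored in three dimensions.

The student can conclude that viral nucleic acids in induced HepAD38 cells are mainly cytoplasmic, with a smaller nuclear pool detected by probes for both strands. The blank virus-free cells support the signal being viral, and three independent experiments show that the distribution is reproducible. This fits HBV biology: pregenomic RNA is packaged and reverse-transcribed in cytoplasmic capsids, while the nucleus holds viral DNA templates and new transcripts. The result establishes location, without assigning individual nuclear spots to a particular form such as cccDNA or the integrated transgene.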